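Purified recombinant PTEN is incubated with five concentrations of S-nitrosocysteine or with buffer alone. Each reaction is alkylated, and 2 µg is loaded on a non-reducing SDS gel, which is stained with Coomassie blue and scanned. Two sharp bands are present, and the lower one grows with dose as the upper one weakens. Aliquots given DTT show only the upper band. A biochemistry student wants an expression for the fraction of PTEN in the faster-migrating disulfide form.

Most people would first divide the lower band by the sum of both bands. Following the signal from protein to scan shows that this is correct here.

1. Let a lane hold an amount N of PTEN, with a fraction f in the disulfide form. The lower band contains fN, and the upper band contains (1 − f)N.

2. Each intensity is the amount of protein multiplied by its detection efficiency. Calling the efficiencies a and b gives L = afN for the lower band and U = b(1 − f)N for the upper.

3. Form the ratio. N cancels, so differences in loading drop out:

   L/(L + U) = af/[af + b(1 − f)].

4. This expression reduces to f when a equals b. That condition can fail on an immunoblot after S-nitrosocysteine, because an antibody may bind oxidized PTEN poorly. Then a is smaller than b, the ratio is too low, and one must follow loss of the reduced band instead.

5. These bands, however, were stained with Coomassie blue. The dye needs no epitope and stains the two forms of the same polypeptide essentially equally. The efficiencies therefore cancel:

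   **Percent disulfide form = 100 × L/(L + U).**

To apply the result, use a scan within the linear range of the stain. Draw equal boxes around the two bands, subtract local background from each, and calculate the percentage separately for every lane. Plot it against S-nitrosocysteine concentration, including the buffer control to show how much of the preparation was oxidized at the outset. Repeat with independent reactions to estimate the variability.

The disappearance of the lower band with DTT supports its assignment as a disulfide. Label the axis with that form, since any modification that leaves mobility unchanged is counted in the upper band.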